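Boiling bacterial spores releases dipicolinic acid, which is often estimated from the liquid's ultraviolet absorbance. Yet mutants with almost none can read high against a buffer blank, because unidentified substances absorb at the same wavelength. A severe defect then passes for normal, unless each preparation has an unboiled control.

Calcium imaging has a related difficulty. Responses are divided by resting fluorescence to cancel differences in the amount of indicator. Very dim adrenal cells nevertheless give small ratios, probably because their natural glow makes up most of the denominator. Weak labelling then looks like different physiology.

In both, the sample contributes a signal that the calculation assigns to the target.

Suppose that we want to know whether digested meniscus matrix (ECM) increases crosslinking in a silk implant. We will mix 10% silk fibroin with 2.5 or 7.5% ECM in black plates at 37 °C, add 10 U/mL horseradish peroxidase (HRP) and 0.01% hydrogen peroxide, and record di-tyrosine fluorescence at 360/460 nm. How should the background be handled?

Here too a complex material shares the target's channel, so its contribution will be counted as product. ECM corresponds to the unidentified absorbers and the cells' glow, and di-tyrosine to the acid and the indicator.

The spore remedy suggests an untreated control, but here the treatment changes the background. With HRP and peroxide, ECM fluorescence declines for about ten minutes, possibly through oxidation, and more peroxide deepens the decline. Neither a pre-peroxide reading nor a no-peroxide well includes this loss. ECM alone can therefore read negative, and a real benefit in blends could be hidden.

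Give both reagents to silk alone, each blend and ECM alone at both concentrations. Read before peroxide, directly after it and at least every five minutes. Zero silk and blends at the start, but zero each ECM curve at the end of its dip, reporting the drop separately. Plot each blend against silk plus ECM. An excess could mean either extra crosslinks or a shallower dip, and fluorescence cannot tell which.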